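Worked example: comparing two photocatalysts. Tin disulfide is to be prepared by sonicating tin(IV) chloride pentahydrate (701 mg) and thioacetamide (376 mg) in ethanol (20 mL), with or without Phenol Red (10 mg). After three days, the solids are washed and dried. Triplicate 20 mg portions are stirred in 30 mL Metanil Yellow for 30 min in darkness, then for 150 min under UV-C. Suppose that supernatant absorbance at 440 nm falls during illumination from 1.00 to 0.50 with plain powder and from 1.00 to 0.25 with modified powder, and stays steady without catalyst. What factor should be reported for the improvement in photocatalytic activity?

Let's start with the arithmetic. Plain powder removes 50% of the colour and modified powder 75%, a ratio of 1.5, but removal slows as dye runs out. With the usual pseudo-first-order treatment, we have one half-life against two in 150 minutes, giving rate constants of 0.0046 and 0.0092 per minute.

Now we ask what else each ingredient does. The tin salt and thioacetamide leave acid and ammonium salts, but these and the ethanol should largely go during washing and drying. Metanil Yellow only changes colour near pH 2, far beyond what traces of acid would produce in 30 mL. UV-C could bleach the dye directly, but the catalyst-free control excludes that.

Phenol Red itself absorbs near 440 nm. If all of it stayed in roughly 370 mg of product, each portion would carry about 0.5 mg, enough to matter if released. However, much should leave with the mother liquor and washes, and both supernatants read 1.00 after half an hour of stirring, which argues against substantial leaching.

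Phenol Red could also alter crystal growth and expose more surface. A doubling of area could explain the whole gain, and we cannot exclude that. It would explain why the powder works better, though, without changing its measured activity per gram. Extra surface could mislead us if it simply adsorbed more dye, but with the same starting solution, the matching readings after the dark period indicate similar uptake. An extra quarter of the dye would have to adsorb only afterwards, which is unlikely, and a full-length dark run would confirm this.

We should report about a twofold improvement in the apparent first-order rate constant for decolourisation, at equal catalyst mass under these conditions. Intermediate time points would check the assumed kinetics, and any claim about activity per unit surface would need area measurements.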